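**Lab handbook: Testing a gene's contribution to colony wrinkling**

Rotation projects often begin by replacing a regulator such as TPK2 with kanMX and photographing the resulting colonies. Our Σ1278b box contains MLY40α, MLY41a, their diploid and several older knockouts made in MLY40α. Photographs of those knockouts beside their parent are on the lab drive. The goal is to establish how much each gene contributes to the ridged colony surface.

1. **Sequence RIM15 before choosing a parent.** This step matters most. MLY40α has a stop at codon 406 (1216G>T), MLY41a is intact, and the diploid is heterozygous. Appearance is no guide, because the allele only slightly reduces wrinkling. Check available genome data for other stops and frameshifts too. Heterozygous sites in the diploid expose differences between the haploids.

2. **Build the knockout in a verified RIM15⁺ stock.** Use MLY41a, or repair or cross out the allele and resequence. Defective RIM15 makes the weak effects of tpk2Δ and mga1Δ look strong. A parental control cannot reveal this, since the enhancement appears only once both genes are damaged.

3. **Relabel the older MLY40α knockouts as double mutants.** Their photographs do not establish what one deletion does alone.

4. **Match lineage, ploidy and mating type.** Our diploids are mostly smooth, and MATα colonies are somewhat simpler even with working RIM15.

5. **Resolve mating-type discrepancies with a cross.** Mate the RIM15⁺ kanMX knockout to a rim15Δ::natMX strain and dissect tetrads. The markers identify wild type, each single mutant and the double. Collect several of each in both mating types, so that RIM15 and mating type can be assessed separately.

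6. **Grow everything together.** Use yeast extract and peptone agar with 0.5% glucose, and score blind on day six. This limits differences due to medium, age and expectation.

7. **Compare losses within each mating type.** Define loss as the wild-type score minus the mutant score. Synergy means loss(double) > loss(knockout) + loss(rim15Δ). Treat this as approximate, since scores are ordinal. Expect doubles to keep some structure and rim15Δ to be somewhat harsher than the stop allele.

8. **Restore RIM15 in the double.** The milder knockout phenotype should return. Support for the interaction is qualitative and covers TPK2 and MGA1, so other genes and traits need their own tests.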